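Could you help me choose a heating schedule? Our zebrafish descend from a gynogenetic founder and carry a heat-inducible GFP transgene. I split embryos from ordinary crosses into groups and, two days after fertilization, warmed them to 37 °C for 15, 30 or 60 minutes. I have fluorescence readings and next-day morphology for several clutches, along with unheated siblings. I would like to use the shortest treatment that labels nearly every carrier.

Go ahead and choose from the measurements you have.

The exact starting minute matters when newly fertilized eggs are heated to double their genomes. Those eggs pass quickly from pronuclear fusion into first mitosis, and they tolerate heat best in the brief gap between the two, at about 18 minutes at 28 °C. Your embryos were two days old when warmed, so that stage was long past. How their founder was made does not change this, and you have an ordinary dose comparison.

1. Set a fluorescence threshold using the unheated siblings, and compare images taken at the same exposure and delay after heating.
2. For each clutch and duration, divide the number of labeled carriers by the number of carriers treated. Genotype the dark embryos if the transgene is segregating.
3. Compare deaths and deformities with those in the unheated group.
4. Take the shortest duration that meets your labeling target across clutches without evident harm.

Confirm it on a fresh clutch, keeping the vessel and water volume the same.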